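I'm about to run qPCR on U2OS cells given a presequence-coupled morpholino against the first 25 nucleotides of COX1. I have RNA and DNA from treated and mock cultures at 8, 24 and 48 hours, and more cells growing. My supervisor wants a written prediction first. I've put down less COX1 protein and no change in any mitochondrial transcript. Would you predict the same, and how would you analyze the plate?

COX1 mRNA can drop early and steeply in cultured human cells when a morpholino blocks its translation, even though the oligo cleaves nothing. Predict a selective fall, with other mitochondrial messages steady through 48 hours. Your flat prediction would suit isolated mitochondria.

1. Calculate 2^(−ΔΔCt) relative to mock, using first a nuclear reference and then several untargeted mitochondrial RNAs. Look for loss both ways.
2. Use your DNA to check that mitochondrial copy number holds.
3. In fresh cells, verify silencing by labeling nascent proteins under emetine after about three hours.
4. Add a morpholino binding near nucleotide 200, which should reduce neither translation nor RNA.
5. Try thiamphenicol alone and with your blocker, following synthesis and RNA.

The favored explanation is impaired translation, but your drug arm may not mimic the morpholino. For unknown reasons, labs see lower, higher or unaltered COX1 mRNA with ribosome inhibitors. Treat the prediction as something to test in U2OS, and measure other targets individually, as their RNA may persist despite silencing.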